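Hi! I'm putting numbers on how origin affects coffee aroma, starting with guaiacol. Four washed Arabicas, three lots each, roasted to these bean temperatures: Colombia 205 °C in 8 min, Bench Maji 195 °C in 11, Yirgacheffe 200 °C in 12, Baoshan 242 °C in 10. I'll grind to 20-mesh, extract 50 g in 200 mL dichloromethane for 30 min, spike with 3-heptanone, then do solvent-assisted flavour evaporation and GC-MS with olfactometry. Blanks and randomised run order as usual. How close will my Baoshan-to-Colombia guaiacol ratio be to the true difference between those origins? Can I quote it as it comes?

Guaiacol forms mainly during roasting, from ferulic acid derivatives, and climbs steeply as the roast darkens. Baoshan at 242 °C is a dark roast, around or beyond second crack, while Colombia at 205 °C is fairly light. That 37 °C gap could by itself raise guaiacol severalfold, as a rough estimate, swamping any origin effect. Since every Baoshan lot gets the darker roast, neither replication nor the internal standard can separate the two.

Roast all the lots on one profile, check that colour and weight loss match, and then measure again. As it stands, the ratio will probably be heavily inflated towards Baoshan, so you can't quote it as an origin difference.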